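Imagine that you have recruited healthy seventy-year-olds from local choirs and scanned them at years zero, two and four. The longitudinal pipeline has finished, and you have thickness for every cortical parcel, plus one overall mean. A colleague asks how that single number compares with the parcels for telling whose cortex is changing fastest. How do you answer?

Ask what averaging does to both signal and noise. Your signal is how much people truly differ in their slopes, and pooling the cortex reduces that variance by roughly the same factor as the error. So predict an ordinary performance, perhaps slightly above the middle parcel.

Then calculate S/(S + E/8), where eight is the sum of squared deviations of your scan times. Get S, the slope variance, from lengthy follow-ups, and E, the error variance, from scans repeated on different days. Use several cohorts, because the league table reshuffles between datasets.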